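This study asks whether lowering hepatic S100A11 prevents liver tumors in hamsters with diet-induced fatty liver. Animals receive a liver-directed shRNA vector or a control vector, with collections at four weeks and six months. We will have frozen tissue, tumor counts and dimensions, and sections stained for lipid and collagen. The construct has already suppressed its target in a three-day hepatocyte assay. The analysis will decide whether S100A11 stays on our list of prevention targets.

**Specificity comes first.** Prolonged S100A11 silencing can lower S100A10 protein in mouse liver, even when transcripts and brief culture assays look clean. Support is limited to one mouse model, so we will test whether it happens in hamsters.

At both collections, we will measure S100A11 and S100A10 by western blot and RT-qPCR in the same livers, starting with eight per arm. Antibodies must distinguish the two hamster proteins. The late collection will also show whether knockdown has faded. For each measurement, we will calculate:

Relative level = normalized signal / mean normalized signal in concurrent controls.

A fall in S100A10 protein alone will suggest a post-transcriptional effect. A fall in both protein and mRNA will prompt checks for cross-targeting or transcriptional regulation.

**Tumor number and volume will be analyzed separately.** S100A10 loss can raise tumor numbers in fatty liver, which could cancel a benefit of removing S100A11. Such masking is still a hypothesis, but equal counts alone will not justify dropping the target.

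**Reduced S100A10 will trigger three further arms.**

1. One will receive S100A10 knockdown alone, matched as closely as possible to the observed depletion. Laboratories report opposite effects on steatosis, so this arm will establish the direction under our conditions.
2. One will receive S100A11 knockdown with S100A10 restored to control levels, to test which outcomes persist.
3. One will receive an independent S100A11 shRNA, to test whether the effects depend on the construct.

We will not correct results by subtracting the first arm, since the two losses may interact.

**Conclusions will follow the protein data.** Unless S100A10 is preserved or restored, we will ascribe outcomes to the treatment. We will report steatosis in the S100A10-only arm and state that secondary loss could offset tumor protection, overstate the fibrosis benefit, and either enlarge or obscure a reduction in fat.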